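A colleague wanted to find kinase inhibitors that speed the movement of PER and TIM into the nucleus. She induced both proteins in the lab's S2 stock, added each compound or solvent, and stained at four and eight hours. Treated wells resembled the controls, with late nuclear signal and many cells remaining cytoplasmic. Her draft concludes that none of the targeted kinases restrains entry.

The negative result is premature, because these cells may be unable to import the proteins any faster. PER travels with TIM, which needs importin α1, and certain S2 sublines appear to make too little. Releasing a regulatory brake might then have no visible effect.

She should first compare untreated cells co-transfected with empty vector against cells given constitutively expressed importin α1. The construct must be full length, since removing the importin-β-binding domain impairs import despite tightening TIM binding. Hourly samples through four hours, followed by six and eight, will catch an early onset.

If importin makes entry earlier or more complete, she should retest the compounds with a fixed dose of that plasmid, keeping matched wells without it in case excess hides a modest effect. If it changes nothing, a shortage becomes a less likely explanation. Low importin has mostly been inferred, so an immunoblot is also worthwhile.

Phosphorylation does regulate entry, and her question remains sound. However, importin supply does not seem to limit period in flies, and any claim about clock timing needs pacemaker neurons.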